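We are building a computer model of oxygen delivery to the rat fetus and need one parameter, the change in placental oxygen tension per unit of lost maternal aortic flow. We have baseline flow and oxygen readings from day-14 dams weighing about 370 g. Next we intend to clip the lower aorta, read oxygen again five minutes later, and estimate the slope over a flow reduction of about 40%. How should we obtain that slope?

Most people would apply the standard 0.23 mm clip and divide the oxygen change by 40% of baseline flow. That gives the wrong denominator.

If flow is Q₀ before clipping and Q₁ afterward, the fractional loss is f = 1 − Q₁/Q₀. The oxygen drop D arises from losing fQ₀, so the slope is D/(fQ₀). Assuming f = 0.40 multiplies the answer by f/0.40. The standard clip almost shuts the aorta at first, making f roughly 0.85, so the slope comes out about twice too large. Correcting the denominator alone is insufficient, because oxygen need not respond linearly over so wide a range.

You must therefore both measure f and bring it near 0.40. Begin pilot dams at 0.43 mm, treating this older estimate as provisional. Place a transit-time probe below the clip site and above the iliac bifurcation. With anesthesia unchanged, average Q₀ over ten minutes and Q₁ over five. Enlarge the gap slightly if f is high, or reduce it if low. Then compute each dam's slope from her own measured flows.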